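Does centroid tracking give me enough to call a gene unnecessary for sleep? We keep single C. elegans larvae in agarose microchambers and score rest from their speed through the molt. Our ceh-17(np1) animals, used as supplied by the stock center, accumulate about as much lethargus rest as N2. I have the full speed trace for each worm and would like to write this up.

Not yet. That stock also carries fln-2(ot611), and this or another background variant conceals a quiescence deficit, whichever tracker you use. Genotype fln-2 in mutants, controls and mating males. Backcross to verified wild type, keeping np1 and losing ot611, then track the new line beside the stock and N2. Meanwhile, regress each sleep bout's length on the preceding motion bout's length, testing the interaction with genotype and allowing for repeated bouts per worm. Wild type rests longer after longer activity, whereas ceh-17 mutants compensate poorly in either background.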